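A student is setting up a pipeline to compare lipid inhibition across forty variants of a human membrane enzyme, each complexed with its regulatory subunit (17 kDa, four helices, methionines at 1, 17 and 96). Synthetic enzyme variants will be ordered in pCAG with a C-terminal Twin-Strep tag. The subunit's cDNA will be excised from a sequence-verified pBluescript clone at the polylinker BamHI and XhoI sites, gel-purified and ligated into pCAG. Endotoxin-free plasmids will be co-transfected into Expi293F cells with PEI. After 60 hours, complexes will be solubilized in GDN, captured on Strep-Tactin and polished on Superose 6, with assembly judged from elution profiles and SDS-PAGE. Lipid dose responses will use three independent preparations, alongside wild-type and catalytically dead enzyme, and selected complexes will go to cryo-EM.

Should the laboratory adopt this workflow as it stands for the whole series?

Every one of the forty comparisons depends on the same regulatory subunit, so we should ask what protein that plasmid will actually make. The enzyme genes are designed for expression, but the subunit is moved as a restriction fragment, carrying whatever sequence preceded its start codon in pBluescript. Sequence verification tells us that the coding region is right. It does not tell us that mammalian ribosomes will start efficiently at the first methionine, and nothing here supplies a strong Kozak context.

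If that context is weak, some ribosomes will scan past it and start at methionine 17. Starting at 96 would remove most of the protein and probably prevent assembly, so that worries us less. Losing sixteen residues, however, removes only roughly 2 kDa and could leave all four helices intact. That product could bind the enzyme, elute identically on Superose 6 and pass for the proper band on a routine gel. If the amino terminus helps bind the lipid or transmit inhibition, as is plausible for a small membrane regulator, we would measure blunted responses throughout. Wild-type complexes would share the defect, dead enzyme would only establish background, and independent preparations would reproduce it. Cryo-EM might merely suggest a disordered terminus.

Other concerns carry less weight. Internal BamHI or XhoI sites can be read from the known sequence. GDN might strip lipids or loosen the complex, but it is mild, and substantial subunit loss should show on gels. Endogenous subunit should be a minor contributor when both partners are overexpressed.

I would make two changes before committing the series. We should reclone the subunit with GCCACC directly before its first ATG and no inherited leader, then confirm by intact mass spectrometry that a pilot wild-type complex contains the full-length subunit. Without the flanking sequence I cannot say that truncation will occur, but I am fairly confident the risk justifies this small effort.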